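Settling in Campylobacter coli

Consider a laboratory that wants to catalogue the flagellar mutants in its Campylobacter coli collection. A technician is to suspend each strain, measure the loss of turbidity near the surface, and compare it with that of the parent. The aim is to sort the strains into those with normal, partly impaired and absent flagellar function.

The middle category needs the most care, because a single buffer and endpoint may conceal it. In the related C. jejuni, the partly impaired cjridA knockout of NCTC 11168, grown on Mueller-Hinton (MH) agar, shows reproducibly reduced settling at 24 hours in MH broth with 0.002% Tween-20. Less firm, anecdotal evidence suggests that PBS, plain MH and 48-hour readings hide the defect. Whether the recipe transfers to C. coli must be tested.

Take it as the starting condition, with PBS and plain MH in parallel. For mutant, parent and an aflagellate control, prepare separate glass tubes for 2, 6, 24 and 48 hours, each holding 5 mL at OD600 1.0. Remove and read the top 1 mL. After undisturbed standing in air at room temperature, read the top 1 mL again and calculate the percentage decrease.

Retain a plain medium if it reveals a gap, reading when that gap is clearest. If detergent is required, confirm by complementation. Where no condition separates the strains, classify by microscopy and motility, including on MH agar.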